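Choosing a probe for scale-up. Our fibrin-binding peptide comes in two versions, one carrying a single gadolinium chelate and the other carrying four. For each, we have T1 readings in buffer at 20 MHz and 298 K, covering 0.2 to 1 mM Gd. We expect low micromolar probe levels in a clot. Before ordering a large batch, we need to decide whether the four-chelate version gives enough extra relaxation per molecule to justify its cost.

1. Extend both series to about eight levels from 0.02 to 2.5 mM Gd, solubility permitting, using assayed stocks. Peptide conjugates can self-associate and tumble more slowly, so a narrow, straight-looking series may overstate dilute relaxivity.
2. Calculate r1 = [1/T1(sample) − 1/T1(buffer)]/c for every tube, with T1 in seconds and c in mM Gd. One slope would hide any drift, and a twofold inflation of the monomer's value would halve the multimer's apparent advantage.
3. Replicate the blank and weakest samples, because small rate errors are magnified there.
4. Plot r1 against log c with error bars. Evidence for association is limited and indirect, so each compound needs this check. Keep a single slope only if the plot is flat.
5. If r1 climbs, take the dilute plateau, which is nearest the expected clot concentration. Without a plateau, treat the lowest reliable value as a probable upper bound.
6. Multiply by Gd ions per molecule, and weigh the resulting ratio against cost. Confirm performance in clots separately, because binding, field, temperature and clearance also affect contrast.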